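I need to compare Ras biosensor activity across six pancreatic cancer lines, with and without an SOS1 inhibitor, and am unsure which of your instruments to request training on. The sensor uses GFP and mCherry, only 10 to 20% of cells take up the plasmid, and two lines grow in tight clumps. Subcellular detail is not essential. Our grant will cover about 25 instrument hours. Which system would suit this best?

I'd request training on a flow cytometer with 488 and 561 nm lasers, assuming your sensor reports by GFP-to-mCherry FRET. You can gate on the transfected 10 to 20%, compare lines at matched sensor expression, and collect thousands of positive cells in a minute or two. Check that the lasers are spatially separated and that there is a detector near 610 nm on the 488 line for FRET.

Record GFP, FRET and directly excited mCherry, aiming for 5,000 to 10,000 live, single, positive cells per sample. Bring untransfected cells from each line, single-colour controls for bleed-through correction and, ideally, active and inactive sensor mutants. Compare the median corrected FRET/GFP ratio within the same mCherry intensity window, with a vehicle control for every line.

Six lines with and without inhibitor, in duplicate and with controls, should take about three hours per session. Allow four hours for training, three for a pilot and nine for three independent experiments, which leaves nine spare.

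The main risk is that detaching cells changes Ras activity, especially in the two clumpy lines, so include one in the pilot. Treat cells while attached, dissociate with Accutase and a little DNase, pass through a 40 µm strainer and read promptly in small batches. Keep the inhibitor in every solution, since its effect can wash out.

If those lines won't give healthy single cells, or detachment erases the response, switch to a confocal with fluorescence lifetime imaging (FLIM). It suits GFP and mCherry well and measures cells within clumps, but is slow enough that you may need to trim the panel. An automated spinning-disk imager is better if you need time courses in all six lines. I'd skip the plate reader, where background from untransfected cells would swamp a small change.

Most pancreatic lines carry mutant KRAS and may respond only modestly to SOS1 inhibition, so include EGF-stimulated KRAS wild-type cells, with and without inhibitor, as a positive control.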